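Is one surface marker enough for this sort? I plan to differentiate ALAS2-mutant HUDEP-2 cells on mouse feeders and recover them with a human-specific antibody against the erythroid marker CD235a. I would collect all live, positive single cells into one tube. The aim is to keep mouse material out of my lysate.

**Best answer:** Your signal arises because the antibody binds human erythroid cells and leaves mouse feeders unstained. Trouble comes when surface intensity is used to rank maturity. Heme-deficient ALAS2-mutant HUDEP-2 cells have less CD71 and CD49d than wild type, suggesting a later stage, yet a smaller share look mature on slides. A maturity claim would therefore need morphological counts reported with the flow data. Your gate only establishes cell identity, so that conflict does not affect it. Set it with your usual staining controls and sort as planned.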